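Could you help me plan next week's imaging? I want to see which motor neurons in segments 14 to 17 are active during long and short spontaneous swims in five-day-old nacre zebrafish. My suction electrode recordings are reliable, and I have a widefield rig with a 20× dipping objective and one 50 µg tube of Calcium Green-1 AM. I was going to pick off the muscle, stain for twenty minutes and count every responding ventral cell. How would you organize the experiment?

A count made that way could include the wrong cells and omit the ones you want. Some interneurons are also ventral and active during swims, and baring the cord may stain them. Picking off muscle can also tear the motor axons that supply your electrode signal and are thought to take up dye. The size of these risks is unknown, but you can avoid taking them, because skin removal gives enough access.

1. Add 20 µL of Pluronic F-127:DMSO (1:4) to your tube, dissolve the dye, and bring it to 1 mL with Ringer's. This gives about 40 µM.
2. Put the larva in 0.02% tricaine and lift the skin from both sides around your segments. Keep the muscle whole, as this is the most important change to your plan.
3. Give it a full hour in the dye, in the dark, and then wash well. Twenty minutes may leave the somata hard to see.
4. Immobilize it with 0.1 mM α-bungarotoxin and rinse out the anesthetic so that swim activity returns.
5. Place your electrode at an intermyotomal cleft and acquire about 20 frames per second. Your objective is adequate.
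6. Remove background from each cell's trace, average about ten resting frames as F0, and calculate (F − F0)/F0. Begin by calling rises above 10% active, then check that cutoff against the quiet intervals.
7. Compare participation in long and short swims within each fish. Around a third of labeled cells may stay quiet in an episode, with wide variation, even when loading is good.

You should reach a little over four fifths of the local motor neurons, with perhaps one labeled cell in twenty being something else and little sensory staining. These estimates have thin support and assume that your dye distributes like Rhod-2. To test your preparation, load Rhod-2 AM the same way into a motor neuron GFP line, then count the fraction of green cells that are red and of red cells that are not green. Keep Rhod-2 for that purpose, since it reports activity poorly here. If every cell's identity must be certain, use genetic labeling.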